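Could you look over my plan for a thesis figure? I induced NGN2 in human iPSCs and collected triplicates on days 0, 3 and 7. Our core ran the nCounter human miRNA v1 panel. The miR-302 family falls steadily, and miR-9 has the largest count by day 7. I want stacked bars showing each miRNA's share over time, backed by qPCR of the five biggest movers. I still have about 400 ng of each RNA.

Every share depends on the total, so one undetected, abundant miRNA distorts the entire bar. If half the pool is missing, all remaining shares double. Your kit can miss miR-124 even when qPCR indicates that it dominates induced neurons, and testing the biggest movers would never reveal that.

Add miR-124 to your plate, along with any other expected miRNA that sits near background. Include at least two anchors quantifiable on both platforms. You could try miR-96 and miR-302a, but replace the latter wherever it approaches background.

Normalize the counts to the positive controls, and check that fold changes of detected miRNAs match ΔΔCq results referenced to 5S rRNA. If miR-124 was missed, calculate anchor counts × 2^(anchor Cq − miR-124 Cq) for each anchor in all nine samples. Insert each sample's average, then rebuild the totals, shares and ranks.

Mark that segment as qPCR-derived and report the spread between anchors. Treat its height as approximate unless you calibrate with synthetic standards. Only then decide whether miR-9 leads.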